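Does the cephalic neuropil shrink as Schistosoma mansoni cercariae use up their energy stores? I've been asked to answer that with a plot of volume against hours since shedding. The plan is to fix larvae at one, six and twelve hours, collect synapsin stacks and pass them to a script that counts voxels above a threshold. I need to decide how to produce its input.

The script will treat faint tissue as missing tissue, so the slope depends on the staining. Our routine Proteinase K treatment weakens synapsin labeling in cercariae. That could push real neuropil below threshold, and treating every age alike would not rescue the volumes. Nor would bright flame cells in a tubulin channel reassure me, since they stay labeled even when nerves vanish.

So I'll remove the digestion and its post-fix at every time point. Each collection goes into 4% formaldehyde (final, in artificial pond water) for 2 hours, followed by 20 minutes of PBS with 1% SDS. I'll rinse, block and incubate with the anti-Drosophila synapsin monoclonal. Then I'll use peroxidase-linked secondary at 1:100 for 2 hours at room temperature, wash for another 2, and develop with fluorescein tyramide at 1:50. Development time and microscope settings must match across ages.

Which part of the routine treatment does the harm is unsettled, but my plot doesn't require that answer. Only stacks from undigested larvae will go to the script.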